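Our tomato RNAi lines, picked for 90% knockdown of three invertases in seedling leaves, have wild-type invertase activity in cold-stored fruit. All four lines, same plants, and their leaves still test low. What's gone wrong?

Probably nothing has gone wrong with the lines themselves. My best bet is that cold-stored fruit gets its activity from an invertase your construct doesn't cover. Tomato has vacuolar, cell wall and neutral invertases with different tissue and stress responses, so selection in seedling leaves says little about fruit.

Alternatively, the same targets may escape silencing there, because the promoter is weak in ripe fruit or because cold reduces RNAi. Enzyme made before storage can also persist after its transcript has fallen. With four lines agreeing and the leaves still low, insertion effects and general transgene shutdown are unlikely.

Sample pericarp from the lines and wild type at matched ripeness, at harvest and after storage, both cold and at about 20 °C. Measure the hairpin, the three targets and the other invertases, especially the main vacuolar one, TIV1. Assay soluble acid, wall-bound and neutral activities separately, desalting extracts and including boiled blanks, since fruit hexoses can swamp the assay.

If the targets stay low, retarget whichever isoform accounts for the activity. If they are already normal at harvest, use a fruit promoter such as E8 for ripening stages. If they recover only in the cold, or the protein outlasts its transcript, CRISPR knockouts are the better route. Spare LIN5 if possible, because losing it harms fertility and fruit set.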